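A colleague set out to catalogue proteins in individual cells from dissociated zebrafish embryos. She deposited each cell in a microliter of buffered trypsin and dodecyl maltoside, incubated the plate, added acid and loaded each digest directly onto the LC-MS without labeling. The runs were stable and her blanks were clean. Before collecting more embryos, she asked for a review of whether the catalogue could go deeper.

Most people would adjust the gradient first, but that cannot recover peptides lost to disulfides and cysteine oxidation. She should try fresh 1 mM DTT in the digestion mix, omit alkylation, and acidify promptly to pH 2, which keeps the thiols free. The search must treat cysteine as unmodified. Precursors may rise by nearly a fifth, and proteins more modestly. Supplementing trypsin with Lys-C improves cleavage, and 0.01% detergent can be enough. Because the evidence comes from human cells and laboratories disagree, she should first compare size-matched cells with and without DTT.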